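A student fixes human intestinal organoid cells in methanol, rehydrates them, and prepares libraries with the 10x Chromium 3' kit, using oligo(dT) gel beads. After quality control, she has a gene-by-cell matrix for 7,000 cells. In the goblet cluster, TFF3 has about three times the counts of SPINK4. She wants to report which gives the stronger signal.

**When can a gene total conceal unequal contributions?**

This happens in assays such as Flex, which sum several probes per gene. One probe may supply almost everything, so per-probe means deserve inspection first.

**Does that concern apply to these libraries?**

It does not. Her beads capture poly(A) tails, so there are no gene-specific probes to filter or average.

**How should she proceed?**

She should normalize the gene matrix as usual, plot both genes in goblet cells, and report the higher TFF3 signal as measured expression rather than absolute abundance.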